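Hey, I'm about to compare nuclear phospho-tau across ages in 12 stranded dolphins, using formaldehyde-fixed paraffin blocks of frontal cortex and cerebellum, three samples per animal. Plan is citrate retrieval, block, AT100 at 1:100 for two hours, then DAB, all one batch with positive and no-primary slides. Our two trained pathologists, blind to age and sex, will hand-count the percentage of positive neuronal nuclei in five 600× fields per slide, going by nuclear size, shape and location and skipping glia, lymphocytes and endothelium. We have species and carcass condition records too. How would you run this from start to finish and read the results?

If I imagine getting a false age trend despite clean controls, I first suspect tissue history. Postmortem delay erodes phospho-epitopes and prolonged fixation masks them, which neither control slide reveals. That could be substantial in stranded animals, but it must track age to manufacture a trend, and the records let me check.

Could the counting do it? Cerebellar granule cells can resemble lymphocytes, but location helps distinguish them. With two trained, blinded readers, I'd expect modest scatter rather than an age-dependent bias.

I also wonder what AT100 binds in nuclei. Omitting the primary cannot reveal binding to another phosphoprotein, so I'd want an independent tau antibody to support any strong molecular claim.

I'd go ahead, first tabulating age against species, carcass condition and fixation time, and excluding badly autolysed tissue. Then I'd cut matched sections, dewax, retrieve in citrate, quench peroxidase, block, apply AT100 as planned, add the peroxidase secondary, develop DAB for a fixed time and counterstain lightly. I'd agree on layers, neuron types and a positivity threshold before independent counting, then calculate one percentage per region per dolphin. I'd read a trend that holds across carcass conditions and isn't driven by one species as age-associated nuclear AT100 immunoreactivity, which alone doesn't establish tauopathy.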